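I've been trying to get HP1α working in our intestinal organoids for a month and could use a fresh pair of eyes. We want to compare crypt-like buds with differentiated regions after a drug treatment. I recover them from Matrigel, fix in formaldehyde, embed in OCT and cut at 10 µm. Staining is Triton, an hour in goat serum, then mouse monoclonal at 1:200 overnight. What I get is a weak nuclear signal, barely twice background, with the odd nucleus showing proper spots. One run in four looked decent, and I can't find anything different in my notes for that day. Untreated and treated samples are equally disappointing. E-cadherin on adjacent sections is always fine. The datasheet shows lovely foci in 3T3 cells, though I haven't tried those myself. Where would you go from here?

I would suspect fixation first, with crosslinking masking HP1α, and try heat retrieval on the blocks you already have. Occasional good nuclei and one decent run suggest a working antibody in borderline conditions. E-cadherin is more forgiving, so it tells you little about access to chromatin.

Run one comparison on adjacent sections, with and without 10 mM citrate, pH 6, at 95°C for 15 minutes, followed by slow cooling. Use charged, well-dried slides, give everything 0.5% Triton for 15 minutes, and try the primary at 1:100 and 1:200. Include a no-primary section, plus 3T3 cells fixed for 10 minutes in 4% formaldehyde. If the 3T3 cells fail, replace the antibody or secondary. If they work and retrieval rescues the sections, you have your answer. If only the cells work, try Tris-EDTA at pH 9, then fresh organoids.

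For those, standardise the steps that rarely reach a notebook. Use fresh methanol-free 4% formaldehyde for a timed 20 to 30 minutes at room temperature, and keep the recovery short and cold. Leftover Matrigel and variable time before fixation could both explain your one good day. Fixing a well directly in its dome will show whether recovery is the problem, though the gel softens, so pipette gently.

Check what you should expect to see, too. Human cells lack the big chromocentres of mouse 3T3 cells, so finer, weaker foci may be normal if your organoids are human. If they are mouse, HP1α should coincide with the bright DAPI spots. Should the no-primary section be bright, try a far-red, cross-adsorbed secondary.

If sections remain poor, move to a knockout-validated rabbit monoclonal or whole-mount staining, which also makes buds easier to identify. For the drug comparison, fix both groups together, embed them in the same block, and mark the buds with Ki67. HP1α can vary with proliferation and differentiation, so compare buds with buds and differentiated regions with their counterparts.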